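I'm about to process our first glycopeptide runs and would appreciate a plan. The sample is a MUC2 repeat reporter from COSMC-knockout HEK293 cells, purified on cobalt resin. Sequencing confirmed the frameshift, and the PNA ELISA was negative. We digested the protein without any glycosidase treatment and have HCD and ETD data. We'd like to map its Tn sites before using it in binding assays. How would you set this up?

Give the search engine two glycans to choose from: Tn (HexNAc, +203.0794 Da) and core 1 (Hex1HexNAc1, +365.1322 Da). Your frameshift disables the synthase's chaperone, but the synthase is still encoded. Low levels of core 1 sometimes survive, unseen by PNA, and Tn-only settings would silently drop those peptides. Some labs see this and others don't, so test it in your files.

1. Make both glycans variable on Ser/Thr, with room for mixed and fully occupied peptides.
2. Keep using the cobalt-purified material, since VVA enrichment could obscure core 1.
3. Add sialylated versions (+291.0954 Da per NeuAc) if you find m/z 274.092 or 292.103.
4. Confirm candidates through m/z 366.140 and a 162.0528 Da gain relative to the all-Tn peptide.
5. Assign positions from ETD, because core 1 plus Tn matches galactosylated core 3 in mass. Label unresolved positions as ambiguous.
6. Review any remaining hexose shifts, and regard intensity ratios as rough.

Should your binding assays require complete absence of core 1, remake the reporter in C1GALT1-knockout cells and recheck it by MS.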